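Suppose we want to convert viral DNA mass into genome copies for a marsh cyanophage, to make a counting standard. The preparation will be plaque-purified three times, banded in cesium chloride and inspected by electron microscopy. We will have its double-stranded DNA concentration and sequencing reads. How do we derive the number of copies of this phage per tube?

Each genome contributes mass equal to its copy number times its mass per copy, and the measurement sums these contributions. Dividing by one genome's mass therefore assumes one phage. Picking, banding and uniform particles cannot guarantee that, since one cyanophage stock is known to retain two dissimilar genomes despite them. So sequence nuclease-treated, purified particles, assemble all clean reads de novo, count genomes and map back. If several appear, test single-plaque lysates and uninfected host by genome-specific PCR. Divide only if one genome explains the viral reads without consistently mixed bases. Otherwise, report the stock's total DNA.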